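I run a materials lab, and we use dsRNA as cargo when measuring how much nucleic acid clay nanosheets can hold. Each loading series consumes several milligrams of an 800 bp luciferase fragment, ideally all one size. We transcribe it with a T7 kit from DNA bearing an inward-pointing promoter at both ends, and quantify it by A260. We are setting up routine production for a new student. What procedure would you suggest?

Flanking one fragment with two promoters is the standard approach, but it sacrifices most of the attainable yield in vitro, probably because oncoming polymerases hinder each other. Giving each direction its own DNA to read typically returns three to seven times as much.

Have your student build two halves. The left half contains three leftward terminators, the fragment and a leftward T7 promoter. The right half contains a rightward T7 promoter, the fragment and three rightward terminators. Join them through roughly 225 bp of spacer, with both fragments running the same way, and verify that neither is lost.

Open the plasmid in its backbone, and use 250 fmol in each 20 µL reaction for two hours at 37°C. Follow with DNase, RNase T1 and purification. For uniform cargo, keep both the terminators and the trimming, because together they reduce apparent multimers relative to run-off synthesis.

Multiply A260 by 46.5, the dilution factor and the volume in millilitres to obtain micrograms. Inspect a native gel for slower bands and shortened duplexes. Only a handful of targets support these expectations, so run both templates once before switching.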